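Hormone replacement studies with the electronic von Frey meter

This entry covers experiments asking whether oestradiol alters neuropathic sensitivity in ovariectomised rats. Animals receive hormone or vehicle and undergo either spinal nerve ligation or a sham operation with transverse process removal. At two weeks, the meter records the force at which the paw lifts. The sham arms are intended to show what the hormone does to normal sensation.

The meter's reading ends when the paw lifts, so responses to greater forces go unmeasured. That is where young male Wistar shams can show operated-side hyperalgesia at two weeks, despite unremarkable thresholds and weight bearing. Reports conflict across laboratories, and our females need their own check.

1. Add age-matched ovariectomised rats without spinal surgery to each treatment, so that surgical and hormonal effects can be separated.
2. At baseline and day 14, apply filaments from 0.008 to 100 g in ascending order, five times each, at least 5 s apart. This covers the missing range.
3. Grade reactions from 0 (none) to 4 (licking or biting) on coded video. Hide backs, because scars can influence scoring.
4. Calculate the change in score-force area above both preoperative threshold and grade 1.2. Preserve negative changes to avoid upward bias.
5. Set a meaningful excess from retest variability in the added controls, since nonsignificance alone cannot show recovery.
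6. Accept recovery on this measure only where ligated rats score high and the sham-minus-control confidence interval falls wholly below that excess. Otherwise, keep both controls and estimate the hormone's background effect from rats spared spinal surgery.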